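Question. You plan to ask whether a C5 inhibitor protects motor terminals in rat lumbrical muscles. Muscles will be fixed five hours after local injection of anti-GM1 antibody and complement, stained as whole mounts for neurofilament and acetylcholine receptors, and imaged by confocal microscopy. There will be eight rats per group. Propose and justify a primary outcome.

Model answer. The design relies on a component to show that a whole has survived an insult. Components can outlast the whole, which inflates estimates of survival. Thus radioactive metal used to track injected cells remains visible after they die, and settles in bone as though they had migrated there.

Neurofilament could similarly outlast an intact terminal. In mouse diaphragm, six hours after anti-GM1 and complement, it can be fragmented yet still stain. If rats behave likewise, signal measurements will overstate preservation and understate the drug's benefit.

That is only a suspicion, so I would first compare injured and uninjured lumbricals at five hours. If staining disappears, signal is adequate. If it breaks up, I would select at least 100 endplates per rat by receptor staining alone and classify their terminals blind as normal, fragmented or absent. The primary outcome would be the percentage with normal, continuous branching in each rat, with fragments scored as injury.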